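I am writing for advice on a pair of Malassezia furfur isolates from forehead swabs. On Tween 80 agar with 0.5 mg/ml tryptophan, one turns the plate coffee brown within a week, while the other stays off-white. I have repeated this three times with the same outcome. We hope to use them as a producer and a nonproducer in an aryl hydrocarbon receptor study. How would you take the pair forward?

First find out whether the off-white isolate browns on other media. Your repeats cannot settle that, because Tween 80 agar can consistently mask a productive strain at this concentration. Strains respond differently, and carbon and inorganic sulfur influence pigment along with nitrogen.

Plate both isolates on two bases, each with 20 g agar per litre and no peptone or ammonium. A litre of peptone-free mDixon takes 36 g malt extract, 10 g desiccated ox bile, 10 ml Tween 40 and 2 ml glycerol. A litre of minimal medium takes 15 g glucose, 1 g KH2PO4, 0.5 g KCl, 0.5 g MgSO4, 4 ml Tween 60, 1 ml Tween 20 and 4 g ox bile.

Include 0, 0.1, 0.25 and 0.5 mg/ml tryptophan, plus uninoculated plates. Keep them at 30 °C, inspect on days 4 and 8, and hold pale plates until day 10.

If tryptophan brings out browning on either base, you need another low candidate. Otherwise, confirm comparable growth and test cultures with and without tryptophan in your receptor reporter, because colourless cultures may still contain active indoles.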